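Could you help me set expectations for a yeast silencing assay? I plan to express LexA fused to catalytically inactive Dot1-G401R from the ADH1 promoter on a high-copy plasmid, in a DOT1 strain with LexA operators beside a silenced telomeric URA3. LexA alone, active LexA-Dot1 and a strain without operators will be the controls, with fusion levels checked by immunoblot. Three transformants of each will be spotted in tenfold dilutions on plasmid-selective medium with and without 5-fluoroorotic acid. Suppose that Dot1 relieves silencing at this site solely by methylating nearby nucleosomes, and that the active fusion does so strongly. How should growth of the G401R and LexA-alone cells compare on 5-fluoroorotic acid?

Growth on 5-fluoroorotic acid reports the fraction of cells keeping URA3 silent. If methylation is the only way Dot1 opens this site, tethering a protein that cannot methylate should add nothing to the effect of LexA occupying the operators. The question is whether the mutant could change methylation or silencing indirectly.

One possibility is that abundant G401R competes with endogenous Dot1. Losing H3K79 methylation across the genome lets Sir proteins disperse and can weaken telomeric silencing. However, Dot1 does not need to dimerize, so there is no obvious complex for the mutant to poison, and methylation accumulates through repeated, transient visits to nucleosomes. The mutant would have to block a large share of those visits, which seems unlikely even with strong expression. Local competition would matter little, since silent chromatin already carries little of this mark.

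The other concern is that high-copy Dot1 can disrupt silencing without being tethered. For the active fusion this is realistic, because excess enzyme can methylate telomeric nucleosomes without help from LexA. For G401R, it would require something like displacing Sir3 by binding alone, which your premise excludes at this site. Putting all three plasmids into the strain without operators will reveal any general effect, including toxicity.

You should therefore expect G401R and LexA-alone cells to grow about equally well on 5-fluoroorotic acid, reaching the same tenfold dilution relative to their growth on the control plate. Active LexA-Dot1 should grow much worse, plausibly by several dilution steps. If well-expressed G401R instead reproducibly reduces resistance only when operators are present, that would argue against the methylation-only premise.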